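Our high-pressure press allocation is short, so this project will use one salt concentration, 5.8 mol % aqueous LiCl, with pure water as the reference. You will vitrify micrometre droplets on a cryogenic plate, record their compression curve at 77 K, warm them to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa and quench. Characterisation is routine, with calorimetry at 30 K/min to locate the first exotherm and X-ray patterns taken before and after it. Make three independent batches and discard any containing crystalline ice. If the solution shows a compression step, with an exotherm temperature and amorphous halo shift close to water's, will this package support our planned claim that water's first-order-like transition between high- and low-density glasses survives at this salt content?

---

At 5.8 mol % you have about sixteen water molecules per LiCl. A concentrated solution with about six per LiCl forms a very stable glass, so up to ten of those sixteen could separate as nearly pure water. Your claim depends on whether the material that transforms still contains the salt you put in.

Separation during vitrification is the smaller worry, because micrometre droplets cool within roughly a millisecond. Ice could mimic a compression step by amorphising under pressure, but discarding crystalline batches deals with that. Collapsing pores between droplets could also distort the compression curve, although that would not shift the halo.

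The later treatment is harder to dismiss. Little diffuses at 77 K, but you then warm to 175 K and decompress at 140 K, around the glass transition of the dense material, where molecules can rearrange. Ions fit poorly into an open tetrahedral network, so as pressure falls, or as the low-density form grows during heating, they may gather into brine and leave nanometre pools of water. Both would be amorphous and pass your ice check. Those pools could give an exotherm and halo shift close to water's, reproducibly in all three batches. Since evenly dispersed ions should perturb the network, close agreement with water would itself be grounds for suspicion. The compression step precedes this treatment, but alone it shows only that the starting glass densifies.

Suppose, though, that the salt stays perfectly mixed. Would the other two observations show any more than the step does? A glass compacted under pressure stores energy, and once warming makes it mobile, it can simply relax, releasing heat and expanding. That also gives an exotherm and moves the halo. If mobility returns near the temperature at which water transforms, the resemblance could be close, though results differ between labs on whether such solutions really do just relax. The difference lies along the way: a first-order-like change passes through two coexisting structures, whereas relaxation passes through intermediate ones. Two distinct glasses should also each have their own glass transition.

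I am confident that the planned package cannot establish your claim, although which process occurs at this concentration needs checking and may depend on preparation. Keep the press schedule, but collect diffraction about every 2 K through the change, looking for coexisting halos. Because broad halos can overlap and imitate drift, also compare the first calorimetric scan with a rescan for two distinct glass transitions. Even if both tests succeed, describe 5.8 mol % as the overall composition, since separation remains possible.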